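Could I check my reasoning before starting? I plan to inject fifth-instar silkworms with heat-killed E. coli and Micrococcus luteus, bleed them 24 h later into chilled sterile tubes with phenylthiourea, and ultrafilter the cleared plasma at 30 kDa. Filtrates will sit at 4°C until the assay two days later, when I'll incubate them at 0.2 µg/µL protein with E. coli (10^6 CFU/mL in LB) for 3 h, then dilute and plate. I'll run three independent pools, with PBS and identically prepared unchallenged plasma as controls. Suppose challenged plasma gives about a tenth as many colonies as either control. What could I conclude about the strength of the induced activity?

My first thought is whether the peptides survive two days in the fridge. To hide much activity, a large share would have to disappear, which means a half-life of a couple of days or less. Cecropins can be cleaved by proteases, but the 30 kDa membrane should hold back most plasma proteases along with phenoloxidase and microbes, and 4°C slows whatever passes several-fold. These small peptides are otherwise robust, so I would expect little loss in a clean, cold filtrate.

Next I wonder whether the bacteria could use up the peptide. At 0.2 µg/µL, material averaging 4 kDa would be about 50 µM. If only a few percent is antibacterial, that gives roughly 1–2 µM, around the range where cecropins act. A million cells per mL, each binding perhaps ten million molecules, would remove only about 0.02 µM. Depletion therefore looks minor at the start, although it could grow as survivors multiply.

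Then I set inhibition against growth. Three hours in LB at 37°C allows roughly five to seven doublings after a lag, taking the controls to around 3 × 10^7 to 10^8 CFU/mL. A tenth of that is still above the inoculum. The gap is about 3.3 doublings, which could come from early killing followed by regrowth, or from slower growth throughout. A time-zero count and an early sample would help separate these.

I would conclude that challenge induces clear antibacterial activity in the filtrate, giving about 90% fewer viable E. coli than the controls at this dose and time. The unchallenged plasma accounts for phenylthiourea and baseline plasma components, and storage is unlikely to have appreciably understated the effect. I would go ahead as planned and report a one-log reduction relative to controls, without calling it 90% killing or a tenfold rise in potency.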